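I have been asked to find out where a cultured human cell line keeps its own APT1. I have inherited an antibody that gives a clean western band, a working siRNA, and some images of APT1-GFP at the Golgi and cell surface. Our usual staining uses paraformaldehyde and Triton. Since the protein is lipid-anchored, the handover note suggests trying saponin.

Going gentler is unlikely to help me. Triton can miss endogenous APT1 altogether, probably through epitope masking, and saponin would hardly unmask it. I also cannot optimize toward those GFP images, because the bulky tag seems to create that distribution. I should expect mostly mitochondria.

My key change will be to swap permeabilization for denaturation. After fixing (3% paraformaldehyde, 20 minutes, 37°C), I will wash, quench for 10 minutes in 50 mM ammonium chloride, and wash again. Then the coverslips get **30 minutes in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, and 5 minutes submerged at 95°C**. Once they cool, I will rinse at least three times in PBS, block overnight in 0.5% BSA, and apply each antibody for 30 minutes, washing after each.

This has not worked uniformly across labs, so I will run Triton alongside, with siRNA controls for both, and trust whichever signal disappears on knockdown. I also need to check cell retention and TOM20 and GM130 staining, then confirm the location by fractionation.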